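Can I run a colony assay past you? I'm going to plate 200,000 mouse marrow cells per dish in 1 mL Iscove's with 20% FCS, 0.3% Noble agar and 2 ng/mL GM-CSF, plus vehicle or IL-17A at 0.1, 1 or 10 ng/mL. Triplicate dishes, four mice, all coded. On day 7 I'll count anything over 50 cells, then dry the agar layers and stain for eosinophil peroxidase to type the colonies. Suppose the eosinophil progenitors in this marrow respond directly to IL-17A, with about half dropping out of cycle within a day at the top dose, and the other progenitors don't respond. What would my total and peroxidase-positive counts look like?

I'll start with what GM-CSF grows from mouse marrow, which is mostly neutrophil, macrophage and mixed colonies. As a rough estimate, I'd expect 100 to 300 colonies per dish, with only a few percent containing eosinophils. A progenitor that stops cycling on the first day and stays stopped won't reach 50 cells, since that takes about six divisions. Its colony disappears from the count, but that hardly dents the total.

Could GM-CSF also protect those progenitors? It is a survival and proliferation signal, but to hide the effect it would have to return most arrested cells to cycle early enough to complete six divisions. Nothing here suggests that, and keeping an arrested cell alive doesn't make a colony. Faster growth of the unaffected progenitors makes their colonies bigger without replacing the missing ones. I don't expect the serum or dilute agar to keep IL-17A from the cells either, provided the agar has cooled before mixing.

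Then I think about drying and staining. Eosinophil peroxidase tolerates air drying, but the substrate also reacts with myeloperoxidase. If the far more numerous neutrophil colonies stained, they would swamp the difference. The usual cyanide-resistant eosinophil method deals with this, so I'd use that version and confirm the morphology of a few positive colonies.

I'd therefore expect essentially flat totals, with eosinophil peroxidase-positive colonies down by about half at 10 ng/mL and probably by less at the lower doses. For illustration, 200 colonies with 10 positive would become about 195 with 5 positive, while the negative colonies stay at 190. That change in the total would vanish in dish-to-dish scatter, so a flat total wouldn't mean IL-17A was inactive. I'd type every colony and sum the triplicates for each mouse, because the answer lies in those few positive colonies.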